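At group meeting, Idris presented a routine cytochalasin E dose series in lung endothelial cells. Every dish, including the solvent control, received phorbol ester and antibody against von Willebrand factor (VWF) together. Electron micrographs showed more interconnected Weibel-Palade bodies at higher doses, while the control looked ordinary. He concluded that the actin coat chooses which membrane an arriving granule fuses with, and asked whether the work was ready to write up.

The conclusion needs another experiment, because every dose was tested while antibody was holding cargo at the exit. A drug that slows expulsion can make this trapping far more consequential, so an interaction could also be dose dependent. The ordinary control is no comfort, as antibody alone does little.

Idris should first repeat solvent and each dose both with and without antibody in the stimulation medium. He should identify fused granules after fixation, applying anti-VWF and 10 nm gold to unpermeabilised cells. Working through serial sections, he should record what proportion clearly touch another granule. At each dose, treated minus solvent without antibody measures the drug's own action. The interaction equals (treated minus solvent with antibody) minus (treated minus solvent without antibody).

He should expect the antibody-free curve to be roughly flat. Cytochalasin by itself can leave granules open for five minutes or longer without neighbouring sites merging, so prolonged opening would not rescue his argument either. A rise confined to antibody-containing dishes points to blocked cargo release. The likeliest link is stalled clathrin-mediated retrieval, which would leave fusion proteins behind, though nobody has directly demonstrated their accumulation.

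To examine that link, he should count coated buds joined to each fused granule in any section, ignoring uncoated tubules and remembering that buds accumulate when scission slows. Next he should inhibit dynamin with 25 µM Dynasore, 15 minutes before stimulation, and deplete AP-2 in separate cultures. Each should block transferrin uptake and raise cumulative fusion, expressed as a fraction because AP-2 loss increases granule number. Antibody-free movies of fluorescent VWF will then check the order of events, although they miss emptied granules and read lower.

Should the rise persist without antibody, he must still consider direct impairment of release or retrieval. These expectations have a narrow experimental basis, and membrane contact does not prove fusion.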